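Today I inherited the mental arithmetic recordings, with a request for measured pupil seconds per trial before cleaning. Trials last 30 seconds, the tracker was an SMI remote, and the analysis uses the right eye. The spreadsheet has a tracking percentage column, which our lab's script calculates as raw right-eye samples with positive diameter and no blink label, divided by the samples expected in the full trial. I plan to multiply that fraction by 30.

Multiplying would mislead me if this were BeGaze's own tracking ratio, which leaves blink-labeled time unpenalized and can hide long dropouts as blinks. But this column comes from a direct count of valid samples in the eye we analyze, over the whole trial. Any dropout already lowers it, whether or not it was called a blink. The percentage is therefore coverage, and the multiplication is right. I will multiply each fraction by 30 and hand over the results as measured seconds.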